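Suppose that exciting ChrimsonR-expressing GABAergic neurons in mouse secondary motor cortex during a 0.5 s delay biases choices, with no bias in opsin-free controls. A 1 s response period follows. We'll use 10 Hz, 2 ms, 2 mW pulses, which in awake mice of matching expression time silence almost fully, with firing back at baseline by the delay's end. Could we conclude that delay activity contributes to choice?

Best answer: Yes. With adjoining epochs, one asks whether the effect outlived its window, making a later deficit look like an earlier one. Fast trains can do this in motor cortex, where inhibition persists, for unknown reasons, far beyond opsin and synaptic decay times.

That error requires cortex to remain suppressed into the response period, and your calibration shows that it doesn't. You are already at the slow rate that can suffice for this region, although the superior colliculus would need about 20 Hz. Run the experiment as planned, and attribute the bias to silencing during the delay.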